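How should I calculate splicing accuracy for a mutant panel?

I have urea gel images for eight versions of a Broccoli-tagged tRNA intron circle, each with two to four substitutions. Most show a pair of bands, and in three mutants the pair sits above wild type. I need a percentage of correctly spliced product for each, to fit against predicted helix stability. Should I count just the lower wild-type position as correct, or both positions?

Bands like these arise when an excised intron is ligated into a ring, which may stay partly folded even in urea. Its position then reflects shape as well as length. Your substitutions sit inside that ring and can slow it without changing the junction, and circles with a single junction sequence can run as a pair. Either scoring rule could therefore have you fitting errors that never happened.

Get accuracy from sequence. Reverse transcribe each sample, including wild type, amplify with divergent (outward-facing) primers, and align the junction reads to that construct's precursor. Added exon bases or missing intron bases mark an altered boundary. Estimate accuracy as expected-junction reads / all junction reads, using amplicon sequencing, since a bulk trace can hide minor products. Check the paired bands by excising and sequencing each one.

If all junctions match, you have no detected accuracy difference to fit, and conformation or modification becomes the leading, though unproven, explanation. You could instead fit efficiency, circle / (circle + precursor), after checking precursor levels against a loading control and confirming equal aptamer brightness.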